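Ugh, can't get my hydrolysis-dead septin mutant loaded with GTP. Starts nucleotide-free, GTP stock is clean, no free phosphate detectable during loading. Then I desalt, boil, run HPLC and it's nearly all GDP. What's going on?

My best bet is that it loads, hydrolyses once and keeps the GDP. "Dead" mutants can still manage one turnover, whose phosphate may stay bound or escape detection. Heating can also accelerate residual activity, so split a desalted sample, boiling half and quenching half with ice-cold 0.5 M perchloric acid. Spin, neutralise promptly with potassium acetate plus carbonate, and inject. Treat protein-free GTP both ways too.

1. If both protein samples contain GDP, acid-quench the whole loading mix over time. A gain of about one GDP per septin supports a single turnover. Load briefly and spin-desalt cold.
2. If only boiled samples contain GDP, switch to acid extraction.
3. The septin could also be selecting trace GDP, since 1% suffices at 100-fold excess. Unchanged total GDP in the loading mix supports this. Add phosphoenolpyruvate and pyruvate kinase during loading.

If hydrolysis persists, try GMPPNP or GTPγS.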